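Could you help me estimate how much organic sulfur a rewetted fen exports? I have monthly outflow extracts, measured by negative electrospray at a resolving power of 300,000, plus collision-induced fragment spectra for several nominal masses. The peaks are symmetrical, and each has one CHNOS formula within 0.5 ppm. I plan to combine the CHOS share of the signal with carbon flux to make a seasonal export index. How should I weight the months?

Before weighting anything, test those CHOS formulas. Near m/z 300, ions within about 1 mDa merge, so symmetrical peaks can conceal P, Cl or F compounds and inflate your index. Recalibrate, keep unassigned fragments, and subtract each measured product mass from each precursor mass in its window. Match the differences within ±0.2 mDa to reference losses that include those elements. Do this before subformula filtering, which deletes the contradictions you need. Where such losses recur more often than decoy losses, reassign with those elements and seek confirmation from isotopologues or higher resolution. How much signal is typically affected is unknown, so calculate your index with and without flagged peaks.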